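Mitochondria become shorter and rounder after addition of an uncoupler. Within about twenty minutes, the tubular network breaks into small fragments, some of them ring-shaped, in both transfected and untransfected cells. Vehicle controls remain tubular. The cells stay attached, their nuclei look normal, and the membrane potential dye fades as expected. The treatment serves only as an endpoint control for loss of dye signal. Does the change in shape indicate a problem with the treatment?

No, this is the expected response to an uncoupler. Losing membrane potential activates the protease OMA1, which cleaves OPA1 and stops inner membrane fusion while fission continues. The network fragments within minutes, and rings are a common appearance of depolarized mitochondria.

Your tubular vehicle controls and the matching response in untransfected cells point to the uncoupler as the cause, and the attached cells and normal nuclei argue against general toxicity. The dye fades, so the control is doing its job and you can keep using it at the same dose and time.

When you quantify it, measure intensity within a whole-cell outline or a mask from a potential-independent marker. A mask drawn from the dye itself loses the dim fragments and underestimates the drop.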